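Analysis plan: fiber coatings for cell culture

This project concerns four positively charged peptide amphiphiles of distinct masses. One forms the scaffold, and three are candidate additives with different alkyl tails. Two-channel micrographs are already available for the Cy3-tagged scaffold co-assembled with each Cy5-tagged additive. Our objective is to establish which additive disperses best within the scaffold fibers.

**Label control.** We will make the four missing conjugates and image all three pairs in both orientations. Dye placement can alter both the average and the spread of cross-correlation, so a shared labeling scheme does not guarantee a fair comparison.

**Decision rule.** Per-fiber, zero-shift normalized cross-correlations will be plotted by orientation and never pooled. Imaging will be excluded from ranking if orientation changes the order or produces shifts comparable to the gaps between additives.

**Primary outcomes.** Dye-free samples will be titrated to their circular dichroism plateau near 220 nm. Holding total concentration constant, we will vary scaffold fraction x and compute θmix − [xθscaffold + (1 − x)θadditive]. Departures exceeding replicate error will count as evidence of mixing. Additivity will be inconclusive where pure signals are similar.

Pure and 1:1 fibers will then be diluted 100-fold into D2O, checked for persistence and sampled by mass spectrometry from minutes to days. Convergence of the two monomers' exchange curves will indicate mixing.

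**Reporting.** We will order additives qualitatively wherever both primary outcomes agree.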